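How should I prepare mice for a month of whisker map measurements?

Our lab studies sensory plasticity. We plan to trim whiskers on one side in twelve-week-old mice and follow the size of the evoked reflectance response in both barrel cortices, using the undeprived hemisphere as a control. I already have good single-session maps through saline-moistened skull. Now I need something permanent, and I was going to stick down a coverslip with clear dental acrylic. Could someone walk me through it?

I would replace the acrylic under the glass with Norland Optical Adhesive 61. Acrylic and superglue cure by themselves, often leaving bubbles or dried patches that you can never remove. A patch over a barrel field hides part of the very area you are measuring. NOA61 remains workable until UV exposure, so you can perfect the window first.

1. Clean and dry the bone, with no clearing agents. Urea-ethanol and detergent look excellent initially but usually lose clarity within weeks, and EDTA brings no demonstrable improvement in visible vessels.
2. Glue on a plate that surrounds both hemispheres, keeping glue outside the field. Allow ten minutes so the adhesives cannot mix.
3. Dab NOA61 in the middle only. Flooding the well makes it cling to the rim and lie unevenly.
4. Clear any bubbles and lower a coverslip about 10 mm wide and 0.15 mm thick.
5. Feed more adhesive into the edge gaps with a fine tool, keeping the top clean.
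6. Search the whole field under magnification and work out every remaining bubble. This matters most.
7. Protect the eyes and illuminate until solid. Try two to five minutes at 310–330 nm on a spare drop first, and avoid overexposure because curing produces heat.
8. Cap the glass, cement around the plate, and leave it capped between sessions.

Support for this is limited to about four weeks in young adults, and reports elsewhere are mixed, with some experienced groups doing well with Metabond. Mild haze can appear after two weeks. Verify your own windows on day zero and every week. Divide obscured area by window area for coverage. For clarity, take a 530 nm image, mask the rim and artifacts, apply Otsu thresholding, and track the percentage of vessel pixels. When comparing sides, drop obscured pixels together with their mirror partners.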